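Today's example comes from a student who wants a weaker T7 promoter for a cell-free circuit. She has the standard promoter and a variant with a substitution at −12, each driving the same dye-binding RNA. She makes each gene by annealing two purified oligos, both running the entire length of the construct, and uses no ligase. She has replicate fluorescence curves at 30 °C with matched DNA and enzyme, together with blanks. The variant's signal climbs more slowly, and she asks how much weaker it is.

Before we credit a rate difference to sequence, we should ask whether the two DNAs differ in any other way. With promoters made from unligated oligos, I look at where the oligos end. If two pieces meet at −12, as they do in many activator-controlled switches, there is a nick, and its strand matters. A break in the template strand leaves activity near that of an intact promoter. A break in the non-template strand can roughly double the response time at this temperature, and you might mistake that for a sequence effect.

Now look at her oligos. Each runs from one end of the gene to the other. There is no junction within either promoter and nothing for a ligase to seal. So we can read her experiment in the ordinary way.

First, subtract the blank from each curve. Second, find the early stretch where the signal rises linearly, after any startup lag and before the dye, nucleotides or detector become limiting. Third, fit a slope to that stretch for every replicate. Fourth, divide the mean variant slope by the mean standard slope. That ratio is the relative promoter activity, and one minus the ratio is the fraction of activity lost. Since both genes make the same RNA, the brightness per molecule cancels. Fifth, use the scatter among replicates to put an uncertainty on the ratio, and confirm it with freshly annealed DNA and a single batch of enzyme.

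Why do we use slopes? If you leave the plate overnight, a weak promoter may saturate the readout just as a strong one does, and the difference disappears.

She should report the ratio with her temperature and her DNA and polymerase concentrations, because relative strength can shift with conditions. Her straightforward interpretation stands: the substitution weakened the promoter, and the slope ratio tells her by how much.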